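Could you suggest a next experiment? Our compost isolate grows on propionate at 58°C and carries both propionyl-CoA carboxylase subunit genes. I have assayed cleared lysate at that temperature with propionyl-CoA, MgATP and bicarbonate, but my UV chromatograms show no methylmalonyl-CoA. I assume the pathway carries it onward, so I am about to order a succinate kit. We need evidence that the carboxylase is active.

Look first for [¹³C]methylmalonate made from [¹³C]bicarbonate. At 58°C, lysate may hydrolyze your product before it travels onward at all, leaving both the UV trace and the succinate kit blank.

Substitute labeled bicarbonate and stop aliquots at 0, 5 and 10 minutes, avoiding hot acid. Dry them under nitrogen and silylate in 1:1 MTBSTFA and anhydrous acetonitrile (70°C, 30 minutes). By GC-MS, follow m/z 290, subtracting roughly 24% of 289 for natural isotopes. Use standards to distinguish succinate, which shares these ions. Rising label that depends on ATP and propionyl-CoA demonstrates activity qualitatively.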